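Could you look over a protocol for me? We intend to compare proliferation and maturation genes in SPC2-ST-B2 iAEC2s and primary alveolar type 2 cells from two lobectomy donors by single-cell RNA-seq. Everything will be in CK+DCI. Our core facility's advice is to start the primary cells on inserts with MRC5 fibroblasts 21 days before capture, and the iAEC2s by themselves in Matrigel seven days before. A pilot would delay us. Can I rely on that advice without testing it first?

Yes, you can, because your line, feeders and medium are the ones for which this is established. Adding MRC5 to these iAEC2s drives SFTPC down and produces a KRT17-high population inside a week, while most primary cells stay SFTPC-positive alongside them. Grown alone, the iAEC2s keep SFTPC and resemble primary cells more closely, though they remain more proliferative and less mature. Giving both groups feeders would only skew your comparison. Skip the pilot, seed the primary cocultures, plate feeder-free iAEC2s fourteen days later, and capture both a week after that.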